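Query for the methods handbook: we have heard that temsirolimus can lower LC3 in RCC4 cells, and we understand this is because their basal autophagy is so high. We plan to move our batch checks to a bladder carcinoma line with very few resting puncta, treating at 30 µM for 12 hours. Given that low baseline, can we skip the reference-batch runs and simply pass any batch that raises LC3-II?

The proposal changes the cell line but keeps a high dose and a late harvest. High basal autophagy is only one possible explanation for the fall in RCC4 cells, and dose or timing could matter as much. What is established is that 40 µM temsirolimus lowers their puncta at 9 hours and their LC3-II at 9–16 hours while S6 phosphorylation is lost. A low baseline therefore does not excuse the reference runs, and the shortcut risks throwing out active drug.

1. Treat the bladder cells with vehicle or a trusted batch at 30 µM for 12 hours, each with and without chloroquine. Autophagy both generates and degrades LC3-II, so the net direction must be measured under the conditions you will use.
2. Keep the time in both drugs short. At 40 µM each, the combination kills RCC4 cells by 18 hours.
3. Blot for LC3-II, phospho-S6 and total S6. Loss of phospho-S6 with unchanged total S6 confirms mTOR inhibition whichever way LC3 moves.
4. Score S6 in the lanes without chloroquine, because chloroquine can partly restore phosphorylation. If phospho-S6 persists there, check the drug and dosing before reading LC3.
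5. If you want to assess flux, confine chloroquine to the last 2 hours. More chloroquine-induced LC3-II accumulation with drug than with vehicle supports higher flux. Measure it by blot, since chloroquine alone can make all the cells punctate.
6. Complete at least three runs of the trusted batch without chloroquine, and derive acceptance limits from its LC3-II change against vehicle. Repeats show how much a good batch varies.
7. Write the rule from those runs, so that it describes active drug in your cells. If the trusted batch reproducibly raises LC3-II, require a rise within the limits. If it lowers LC3-II, require a drop within the limits. In either case, release a new batch only when phospho-S6 is also lost and total S6 is unchanged.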